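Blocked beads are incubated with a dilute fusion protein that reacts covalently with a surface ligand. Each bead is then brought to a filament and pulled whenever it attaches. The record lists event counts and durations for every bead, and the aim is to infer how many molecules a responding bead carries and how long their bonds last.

Suppose a fraction f of beads carries covalently anchored protein. Of the remainder, a fraction a binds through adsorbed protein that the first pull removes. Scoring any binding then gives f + (1 − f)a, which overestimates f. Adsorbed molecules also rupture at the sum of the bond and anchor failure rates, so their events may be shorter.

The populations differ in what happens next. A stripped bead stays silent, while an anchored molecule rebinds at rate k. Requiring two loaded events therefore separates them. With random arrivals over time T, the chance of wrongly rejecting an anchored molecule is P(0) + P(1) = exp(−kT)(1 + kT), below 2% when kT = 6.

Thus, estimate f as repeating beads over all beads. Poisson loading gives 1 − f = exp(−λ), so mean occupancy is λ = −ln(1 − f). At f = 0.1, about 95% of active beads should carry one binding unit. Use durations only from repeaters with consistently single-step release.

This reasoning requires observable rebinding and no irreversible damage. Stripping is only the probable mechanism, so assay ligand-free beads exposed to the same full fusion and confirm that they almost never repeat.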